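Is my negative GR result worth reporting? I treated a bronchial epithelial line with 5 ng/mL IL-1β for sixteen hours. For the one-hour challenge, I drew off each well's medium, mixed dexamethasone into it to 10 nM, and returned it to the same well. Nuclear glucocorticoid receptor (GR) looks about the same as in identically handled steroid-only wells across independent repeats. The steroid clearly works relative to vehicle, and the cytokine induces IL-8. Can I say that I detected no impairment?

Put a confidence interval on the effect, and then report it as the negative result it appears to be. For each independent repeat, calculate 100 × nuclear GR with cytokine and steroid / nuclear GR with steroid alone. Give the mean and interval across repeats, with cytoplasmic intensities reported separately.

A null in this assay can mislead when the steroid is delivered in fresh, cytokine-free medium. IL-1β appears to need both a long exposure and continued presence to inhibit nuclear accumulation, so even an hour of washout can conceal its effect. You returned each well's own medium, however, and the IL-1β went back with it. Washout does not explain your result, and you have no reason to repeat the work on that account.

Write that IL-1β, present before and during the challenge, caused no detectable reduction under these conditions. Continuous exposure can lower the signal by roughly 30%, but that expectation rests on one line and need not hold in yours. Your interval will show how large a decrease you can exclude.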